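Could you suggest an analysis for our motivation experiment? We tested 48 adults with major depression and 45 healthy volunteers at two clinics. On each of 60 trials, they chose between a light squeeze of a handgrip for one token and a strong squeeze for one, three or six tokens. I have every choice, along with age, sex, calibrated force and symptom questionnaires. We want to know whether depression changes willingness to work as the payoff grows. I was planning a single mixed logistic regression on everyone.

Before fitting it, find out who chose the strong squeeze on every trial, even when it earned nothing extra. These inflexible responders can be about three times as common among patients as controls. They lift the patient average, which can make patients look keener at low reward and conceal a high-reward deficit in the others. Normally distributed random effects may describe such a cluster poorly, so your model cannot be trusted to absorb it.

Write down this plan in advance, including which fit is primary.

1. Plot each person's proportion of hard choices against reward. Flag always-hard and always-easy responders separately.
2. Report how many of each kind each group contains, and compare the frequencies with Fisher's exact test.
3. Fit the same mixed logistic regression with and without the flagged people. Include group, reward, their interaction, age, sex and clinic, with participant intercepts and reward slopes.
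4. From both fits, give group contrasts and confidence intervals at one, three and six tokens, and for the six-minus-one difference.
5. Compare flagged and unflagged people on symptoms and calibrated force, accounting for diagnosis.
6. Examine symptom associations, such as anhedonia against high-reward choices, in both samples.

The counts and the paired fits matter most. Exclusion selects on the outcome and automatically lowers the mean more in whichever group loses more always-hard responders. If the fits disagree, report two findings: how often each group responds inflexibly, and how the flexible participants differ. You could lose a quarter of your patients, so check your power and recruit more if needed.

Avoid calling the flagged people highly motivated. The cause is unknown, and an undemanding squeeze or a simple decision rule could explain it. Plausible but untested precautions for future sessions are calibrating only the hand used, requiring a 0.5 to 1 second hold, widening the rewards and asking about strategy.

Results vary between labs, so let your own counts guide you. If inflexibility is rare and balanced, it will matter little.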